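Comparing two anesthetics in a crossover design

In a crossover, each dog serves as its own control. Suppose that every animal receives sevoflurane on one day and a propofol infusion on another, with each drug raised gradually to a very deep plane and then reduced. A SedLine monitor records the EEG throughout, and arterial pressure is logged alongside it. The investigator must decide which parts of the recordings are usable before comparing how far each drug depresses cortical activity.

It is tempting to delete every epoch with a high artifact percentage. In dogs, however, SedLine sometimes flags heavily suppressed, nearly flat EEG as artifact although nothing is moving. Deletion can therefore remove the deepest periods and understate suppression.

The loss may also be unequal between treatments. At peak suppression, average artifact can be well above its awake level with sevoflurane, yet below it with propofol or isoflurane. A low reading therefore cannot exclude heavy suppression. Proceed as follows.

1. Predict movement and suppression separately for each stage. Expect moderate artifact awake, almost none with continuous anesthetic EEG, and either high or low values during heavy suppression.
2. Export raw EEG, artifact, suppression ratio and muscle activity together. Make pilot recordings with each drug to learn where heavy suppression starts and whether it is flagged.
3. Summarize each dog at each stage before averaging, because animals can differ by tens of percentage points.
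4. Plot artifact against suppression and muscle activity within dogs. Never convert one index into another.
5. Read the trace in every flagged stretch, since this step matters most. Near flatness with quiet muscles and acceptable impedance suggests suppression, so check dose and blood pressure. High muscle activity suggests movement, and poor impedance suggests an electrode fault.
6. Exclude nothing on artifact percentage alone. Report the data lost for each drug and stage, and run the comparison with and without exclusions.

To check a suspect stretch, see whether artifact falls as continuous EEG returns with the electrodes untouched. Also calculate 100 × suppressed time / total time from the trace and compare it with the monitor's ratio.

The evidence is thin, and the difference between drugs is unexplained. Background noise may dominate a flat trace, but that explanation is untested. Other monitors, species and drugs, as well as surgery, need their own pilot recordings.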